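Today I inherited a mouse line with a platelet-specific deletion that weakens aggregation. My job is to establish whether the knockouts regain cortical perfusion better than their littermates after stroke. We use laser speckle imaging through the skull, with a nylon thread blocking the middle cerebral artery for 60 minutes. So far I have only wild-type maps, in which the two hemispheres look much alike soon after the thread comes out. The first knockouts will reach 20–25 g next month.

Those nearly symmetrical maps leave the knockouts almost no way to look better. Removing an uncoated thread relieves a largely mechanical block, which can conceal the benefit of a deletion just as it can a drug's. Imaging a wider area does not change that.

I will give platelets something to react to by loading each thread with about 5 µg of fibrillar collagen. After blunting 6-0 nylon with heat, marking it, and disinfecting it, I will dip it repeatedly in a 1 mg/ml aggregometry suspension and let it air-dry. Twenty threads should gain about 100 µg on the microbalance. They must stay dry, and I will avoid heparin.

Wild-type recovery might then drop below half of baseline, although that expectation is preliminary and needs checking by speckle. I will pilot both thread types at matched diameter, calculating 100 × signal / preocclusion baseline in a fixed region. I need values below 20% during occlusion and a deficit lasting an hour after coated threads come out. Only then will I compare genotypes, retaining poorly reperfused animals.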